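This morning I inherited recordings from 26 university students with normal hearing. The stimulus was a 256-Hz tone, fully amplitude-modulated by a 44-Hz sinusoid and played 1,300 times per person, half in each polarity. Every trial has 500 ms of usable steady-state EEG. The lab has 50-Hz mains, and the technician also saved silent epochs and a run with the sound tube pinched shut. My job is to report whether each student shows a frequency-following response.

I should test both 212 and 256 Hz and count a student who passes at either. The tone contains its carrier and two sidebands, at 256 ± 44 Hz. Although each sideband is 6 dB weaker in the sound, it can be the stronger peak in someone's EEG, perhaps because neural generators cancel at the carrier. Looking only at 256 Hz could leave a healthy responder uncounted.

First, I will fix the targets before viewing any spectra. The candidates are 212, 256 and 300 Hz, but 300 Hz is the sixth mains harmonic, so it goes. The envelope response at 44 Hz gets its own analysis.

Next, I will average the waveforms within each polarity and take their difference, since their sum would remove the components I want. I will transform the 500 ms without padding. It holds exactly 106 and 128 cycles of my targets and gives 2-Hz bins.

For each target, I will divide its power by the mean of the 20 nearest usable bins. I must skip the hum at 200 and 250 Hz and the envelope harmonics at 220 and 264 Hz. Provided the noise is locally flat, the null distribution is F(2, 40). Splitting 0.05 between two tests sets the cutoff at 4.05 for every student.

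Then I will put equally many silent epochs through the entire rule to estimate its false-positive rate. I will also test the pinched-tube run at both frequencies, because leakage would carry the sideband as well.

My report will name the frequencies that passed. A peak at 212 Hz alone is compatible with normal variation. I expect few such cases, and the evidence is sparse enough that noise may explain some missing carriers. A repeat recording would help me check. Where both targets fail, I will review noise and trial count and write "not detected," without implying impairment.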